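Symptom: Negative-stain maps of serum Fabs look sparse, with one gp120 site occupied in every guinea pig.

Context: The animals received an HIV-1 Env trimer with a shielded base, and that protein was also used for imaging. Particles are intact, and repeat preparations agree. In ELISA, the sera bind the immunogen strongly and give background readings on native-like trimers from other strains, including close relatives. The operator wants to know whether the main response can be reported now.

Action: Report it. Sparse maps deserve further work when sera cross-react, because an immunogen-matched trimer can miss antibodies to conserved sites, especially on gp41. In that case, you would map every animal separately on a related heterologous trimer and combine the epitopes. These sera do not bind other strains' trimers, so such a probe would have little to capture. Assign the gp120 site from the existing maps as the dominant detected response, and describe the remaining sites as "not detected with this probe."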